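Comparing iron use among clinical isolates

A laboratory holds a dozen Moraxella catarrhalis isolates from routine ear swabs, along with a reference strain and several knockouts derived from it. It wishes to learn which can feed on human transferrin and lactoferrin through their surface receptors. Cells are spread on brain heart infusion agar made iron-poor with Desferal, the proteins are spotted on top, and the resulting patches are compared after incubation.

The decisive choice is the amount of Desferal. It is tempting to use the least that eliminates background growth, yet at that level a strain with no transferrin receptor can form a full patch. Iron probably escapes from the protein and is captured by other systems. An isolate with a defective receptor would then be scored as normal.

Begin by calibrating with the reference strain and its receptor-null derivatives, which lack TbpA for transferrin or LbpA for lactoferrin. Prepare plates from 10 to 50 µg/ml Desferal in steps of 10. Dilute unstarved log-phase cultures to OD600 0.05 and spread 100 µl. Place 5 µl of each iron-loaded protein, at 50 mg/ml, directly on the surface, and add control spots of buffer and non-host transferrin.

A concentration is usable only if the relevant null fails while the reference grows vigorously. Each protein has its own window, because lactoferrin retains iron more firmly. Expect a lower edge near 30 µg/ml for transferrin and 20 for lactoferrin. These guides rest on limited visual evidence, and the titration should be repeated for another background, medium or protein dose.

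Compare the isolates well above the lower edge, with the nulls in every run. If no null is available, begin at 50 µg/ml for this species and describe receptor dependence as unverified. For numerical comparisons, suspend each patch in 1 ml of buffered saline and read OD600 across five or six replicates.

Examine knockouts at both edges of the window and on both proteins, because strong chelation creates the opposite error. Cells lacking the transporter CopB, for example, can fail on transferrin at high Desferal levels despite having intact receptor genes. Residual growth where the null fails, or a defect on both proteins, suggests such a supporting role. Complementation and double mutants are then used to test that interpretation.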